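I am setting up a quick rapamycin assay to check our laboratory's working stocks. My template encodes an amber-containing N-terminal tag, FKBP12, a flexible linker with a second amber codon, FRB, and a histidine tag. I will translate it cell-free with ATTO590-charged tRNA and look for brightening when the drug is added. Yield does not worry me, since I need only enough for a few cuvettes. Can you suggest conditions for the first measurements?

Your terminal dye sits beside FKBP12, which has one tryptophan, while FRB, with four, is at the far end. Tryptophans must touch the dye to quench it, so move FRB to the front.

Also replace the linker amber codon with an ordinary one. Even with yield set aside, a dye there can weaken the response, possibly because the two labels quench each other both before and after binding. You gain only from quenching that rapamycin relieves.

Keep about eight flexible residues between the labelled tag and FRB, about fifteen before FKBP12, and your C-terminal histidine tag. I would start with ATTO520.

Dilute the purified sensor to 0.5 nM in PBS with 0.05% Tween 20 and 1% BSA at 25 °C. Read it, add 1 µM rapamycin, and read again after two minutes, running a solvent control in parallel. Hope for roughly one and a half times the starting signal. Finally, titrate the drug and fit a four-parameter logistic curve, then dilute your stocks into its responsive range.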